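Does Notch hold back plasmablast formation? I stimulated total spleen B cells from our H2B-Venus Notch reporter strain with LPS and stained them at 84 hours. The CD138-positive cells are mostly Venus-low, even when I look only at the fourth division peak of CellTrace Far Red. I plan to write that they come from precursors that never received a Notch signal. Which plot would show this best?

That sentence would misclassify signaled cells as unsignaled. Marginal zone B cells depend on Notch, yet roughly half are dimmer than typical follicular cells before culture. Those dim cells keep Hes1 high, and their greater Irf4 and Blimp1 expression suggests a head start toward becoming plasmablasts.

Your pattern is expected: among division-matched cells, Venus-low frequency climbs with differentiation. Dim founders could explain it, as could loss of the protein during differentiation. The support is only correlative, from a single mouse line, with no established mechanism.

Plot the Venus-low percentage for negative, intermediate and high CD138 bins within peak four, and describe it as reporter brightness.

To address ancestry, split fresh marginal zone cells at the valley of their Venus histogram. Assay Hes1 or Dtx1 in both fractions, remembering that other pathways also regulate them. Then stimulate each separately and compare background-subtracted Venus with its starting value divided by 2^n after n divisions. Skip generations predicted to reach background. A shortfall suggests removal beyond dilution, while an excess suggests fresh synthesis.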